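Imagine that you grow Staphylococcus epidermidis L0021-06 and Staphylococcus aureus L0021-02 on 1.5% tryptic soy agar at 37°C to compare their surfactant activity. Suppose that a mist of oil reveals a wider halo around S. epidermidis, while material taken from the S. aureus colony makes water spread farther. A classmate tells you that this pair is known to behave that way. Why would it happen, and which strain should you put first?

Your classmate is right. With halos read at 24 hours and extracts made from water-rinsed, 18-hour colonies, the S. epidermidis strain has the larger halo and the S. aureus strain has the more active extract. Anyone who looked only at the plate would miss that activity.

As for why, the cause is unproven. This S. aureus may make less soluble phenol-soluble modulins, which would stay near the colony and be collected with it. But notice that the samples differ in age, and that only one kind is rinsed. Handling could also produce the reversal, and it remains an open question which ranking better reflects how much surfactant is made.

You can still make a sound comparison. First, grow three independent overnight cultures of each strain in tryptic soy broth. Spot 5 µL of each on parallel plates of the same agar and incubate them at 37°C.

Second, at 18 hours, rinse colonies from an unsprayed set with water. Suspend each strain in 500 µL of sterile water and vortex for 10 seconds.

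Third, at 24 hours, airbrush another set with a fine mist of mineral oil. Photograph it immediately and measure the halos.

Fourth, make suspensions from unsprayed, unrinsed 24-hour colonies, and bring them to the same optical density. These are your control for handling, and you should not presume that the reversal will survive it.

Fifth, as each suspension is ready, place 20 µL on Parafilm M, with water and 1% SDS alongside. Measure the diameters after one minute. The wider the drop, the greater the activity.

Finally, rank the strains once for each assay. A reversal larger than replicate error tells you that the assays disagree, without demonstrating anything about solubility. In that event, keep both rankings, and write that S. epidermidis comes first by halo and S. aureus comes first by drop spreading of rinsed-colony extracts.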